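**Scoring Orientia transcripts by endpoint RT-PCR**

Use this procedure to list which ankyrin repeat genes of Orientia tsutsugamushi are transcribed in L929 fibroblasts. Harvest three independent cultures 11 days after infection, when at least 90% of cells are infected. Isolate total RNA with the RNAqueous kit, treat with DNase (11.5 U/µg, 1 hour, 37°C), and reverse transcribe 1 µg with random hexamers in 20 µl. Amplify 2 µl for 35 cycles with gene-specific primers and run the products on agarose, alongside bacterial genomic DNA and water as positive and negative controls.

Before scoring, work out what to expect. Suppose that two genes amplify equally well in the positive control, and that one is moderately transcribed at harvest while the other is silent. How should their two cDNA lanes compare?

The transcribed gene should give a clear band at the same size as its genomic control, and the silent gene should give an empty lane. Since both primer pairs work equally well, the difference reflects how much template each finds.

Leftover bacterial DNA could undo this. These genes have no introns, so genomic DNA and cDNA give identical products, and the water control cannot reveal DNA carried in with the RNA. To erase the contrast, however, enough intact DNA would have to survive to bring both reactions near their plateau. Each PCR receives the equivalent of 100 ng of RNA, which might bring roughly ten thousand to a hundred thousand bacterial genomes before digestion. The DNase dose is about ten times the usual amount and acts for a full hour. A reduction of roughly a thousandfold or more is reasonable, leaving tens of copies or fewer, near the limit of what 35 cycles will show. A moderately transcribed gene should supply thousands of cDNA copies or more. Any surviving DNA would also contribute about equally to both lanes, so it could add a trace band but is unlikely to make them look alike. If a faint band needs scoring, count it only if it disappears when reverse transcriptase is omitted.

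The expected contrast holds: a clear band for the transcribed gene in all three cultures, and nothing, or at most a trace, for the silent one.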